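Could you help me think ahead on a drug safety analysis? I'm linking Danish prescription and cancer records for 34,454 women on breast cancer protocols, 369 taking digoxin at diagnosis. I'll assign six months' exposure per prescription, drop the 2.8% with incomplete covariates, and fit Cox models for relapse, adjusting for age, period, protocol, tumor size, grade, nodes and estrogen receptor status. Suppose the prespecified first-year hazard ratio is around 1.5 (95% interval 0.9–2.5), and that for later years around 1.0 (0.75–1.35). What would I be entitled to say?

Dropping incomplete records could bias the estimates if missingness depended jointly on digoxin use and relapse. However, 2.8% is about 965 women, including roughly ten users at the cohort's rate of use. Even twice that number would need very unusual outcomes to change the interpretation of intervals this wide.

Digoxin users also have heart disease, so they may be examined more often or die before relapsing. Earlier detection could raise the first-year ratio somewhat, which would matter for a causal claim. Censoring at death remains appropriate, provided the result is described as a relapse rate among women still alive.

The main limit is precision. The intervals imply that the early hazard ratio is 1.5 times the later one, with a rough interval of 0.8 to 2.7, so a change over time is not established.

The supportable statement is that digoxin use was not clearly associated with relapse after adjustment. The first-year estimate suggests a possible increase, but is compatible with anything from a 10% reduction to a 2.5-fold hazard. Later years show no association and weigh against an increase above about 35%. Neither early harm nor early safety has been demonstrated.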